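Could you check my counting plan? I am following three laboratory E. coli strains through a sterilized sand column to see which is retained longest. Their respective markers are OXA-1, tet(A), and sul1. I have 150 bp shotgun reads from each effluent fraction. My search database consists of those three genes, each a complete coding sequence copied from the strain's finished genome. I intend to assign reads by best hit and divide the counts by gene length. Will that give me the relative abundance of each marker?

Yes, go ahead. Best hits become misleading when a database lists partial copies of an allele under separate names. CARD v3.1.4, for example, holds shortened duplicates of OXA-4 called OXA-33 and OXA-140, so hits to them need tracing to the full allele and confirming by assembly.

Your database contains three unrelated, complete genes taken from the very strains you added. There are no duplicate entries to compete for reads. Apply your normal alignment filters, count each read once under its best hit, divide by gene length, and report OXA-1, tet(A), and sul1 as labeled.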